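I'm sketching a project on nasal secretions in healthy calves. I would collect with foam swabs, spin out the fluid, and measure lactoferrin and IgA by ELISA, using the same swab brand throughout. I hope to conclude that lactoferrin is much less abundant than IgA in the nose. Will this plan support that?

I should check the foam for each protein before making that claim. Absorbents can skew readings selectively: in salmon skin mucus, medical wipes lower C5 without detectably lowering specific IgM. That is a risk for my calves, and sticking to one brand wouldn't remove it. I'll aspirate several samples, split them, process portions with each candidate swab or none, and assay them together. Recovery is 100 × swab concentration / no-swab concentration. If foam gives high, consistent recovery for both proteins, I'll keep it. Otherwise, each protein gets a material that passes.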